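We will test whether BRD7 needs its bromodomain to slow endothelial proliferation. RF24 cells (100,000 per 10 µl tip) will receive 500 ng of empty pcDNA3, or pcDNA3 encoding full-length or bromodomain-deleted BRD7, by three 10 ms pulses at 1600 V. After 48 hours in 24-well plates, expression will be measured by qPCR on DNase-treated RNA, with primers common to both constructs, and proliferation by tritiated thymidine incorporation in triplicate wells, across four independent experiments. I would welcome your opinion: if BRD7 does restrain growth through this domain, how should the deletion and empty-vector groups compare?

The detail that draws attention is that RF24 cells have their own BRD7, a protein involved in p53 signalling, and both electrical pulses and incoming DNA can provoke stress responses. Transfection might therefore shift endogenous BRD7, or slow growth, even in the empty-vector wells.

To distort your comparison, that shift would have to differ between groups or be so large that added BRD7 had nothing left to do. All three groups receive the same pulses and the same mass of DNA on the same backbone, so any such response is shared and already included in the control. Expression from the CMV promoter also usually far exceeds a modest change in the endogenous transcript, and by 48 hours the cells have had time to recover from the pulses. At most, a shifted baseline would alter the fold overexpression you report. It should not reorder the groups, and empty vector is the right reference.

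If BRD7 restrains growth through its bromodomain, the deletion group should incorporate about as much thymidine as the empty-vector group, while the full-length group incorporates less than either. The shared qPCR primers should show BRD7 transcript well above control for both constructs, so the deletion group will have high expression without the growth suppression. Average the triplicates, treat the four experiments as your replicates, and compare deletion directly with full-length as well as with empty vector.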